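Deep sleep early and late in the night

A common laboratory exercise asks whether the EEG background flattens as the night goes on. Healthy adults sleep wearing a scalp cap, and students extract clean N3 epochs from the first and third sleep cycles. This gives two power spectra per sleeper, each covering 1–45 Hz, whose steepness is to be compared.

A straight line serves well here. Slopes become ambiguous when a bend moves within the fitted range, as in intracranial recordings, where sleep stages differ in knee frequency while the knee-model exponent stays nearly level. These spectra come from the scalp during N3, where a model without a knee usually fits better. Therefore, fit log10 P(f) = b − χ·log10 f with oscillatory peaks, look over the residuals, and compare the two values of χ with a paired test. A smaller value in the third cycle indicates a flatter background.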